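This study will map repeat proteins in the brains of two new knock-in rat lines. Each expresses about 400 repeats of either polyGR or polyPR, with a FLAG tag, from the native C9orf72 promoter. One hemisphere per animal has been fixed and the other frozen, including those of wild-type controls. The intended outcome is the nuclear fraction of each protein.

Expression will be established before mapping. Although short, overexpressed polyPR is nuclear, long polyPR may escape both FLAG and PR antibodies while polyGR stains clearly. This expectation rests on limited mouse evidence, so we will pilot both stains.

Quantitative RT-PCR will target shared sequence between an upstream exon junction and FLAG. Frozen tissue will be sonicated in RIPA with 2% SDS, cleared, and tested by PR sandwich immunoassay, with wild type defining background and polyGR checking specificity. Nuclear fractions will be calculated only where staining exceeds background. Positive lysate with blank sections will mean "expressed, localization unknown."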